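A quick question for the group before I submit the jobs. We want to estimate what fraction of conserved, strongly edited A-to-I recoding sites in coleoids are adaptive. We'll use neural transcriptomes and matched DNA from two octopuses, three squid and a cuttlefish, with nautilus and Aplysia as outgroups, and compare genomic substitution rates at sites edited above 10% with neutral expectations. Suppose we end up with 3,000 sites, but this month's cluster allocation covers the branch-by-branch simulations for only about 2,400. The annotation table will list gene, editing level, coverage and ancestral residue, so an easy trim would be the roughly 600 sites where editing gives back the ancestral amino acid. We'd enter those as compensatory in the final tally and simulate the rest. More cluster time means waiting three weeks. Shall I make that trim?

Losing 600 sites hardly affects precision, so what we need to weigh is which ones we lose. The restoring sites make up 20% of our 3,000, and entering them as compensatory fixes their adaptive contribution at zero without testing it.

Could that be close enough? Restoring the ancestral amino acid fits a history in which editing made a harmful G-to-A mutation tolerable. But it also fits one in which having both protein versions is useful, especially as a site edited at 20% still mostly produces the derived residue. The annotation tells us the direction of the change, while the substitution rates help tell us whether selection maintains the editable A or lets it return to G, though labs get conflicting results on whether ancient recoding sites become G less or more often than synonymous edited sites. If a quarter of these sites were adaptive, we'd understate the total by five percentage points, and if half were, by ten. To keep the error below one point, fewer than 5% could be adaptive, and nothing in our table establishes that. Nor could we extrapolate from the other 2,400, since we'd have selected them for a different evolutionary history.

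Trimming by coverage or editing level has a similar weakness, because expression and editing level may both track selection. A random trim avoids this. What would three weeks of waiting buy us over that? Sampling error falls with the square root of the number of sites, and the square root of 3,000 divided by 2,400 is about 1.12. Our interval would therefore be roughly 12% wider than with the full set. That is a modest loss which we can report, whereas labelling 600 sites without testing them introduces an unknown error of up to 20 percentage points, all in one direction.

Running every site also wouldn't cure our dependence on just six coleoids. We infer ancestral editing from the species that still have an edited A, and the very substitutions we want to count remove that evidence. Different choices of species or calling rule could therefore shift the rates, though we can't say how far from the design alone.

I'm confident we should skip the proposed trim, even though those sites may yet prove mostly compensatory. Let's submit now with a random 80% of each class, about 480 restoring sites and 1,920 others, and estimate the adaptive fraction from that sample. While the jobs run, we can recount substitutions with each species left out in turn, and separately under a stricter rule for ancestral editing, to see whether the comparison with neutral rates holds.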